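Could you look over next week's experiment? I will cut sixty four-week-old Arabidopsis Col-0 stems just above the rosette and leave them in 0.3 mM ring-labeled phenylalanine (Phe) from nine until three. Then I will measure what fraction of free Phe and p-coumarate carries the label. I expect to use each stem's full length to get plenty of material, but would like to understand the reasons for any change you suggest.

Use just the lowest 2 cm. Rinse the pieces three times and combine them in tens, which gives you six replicates. Your feed produces labeled Phe and p-coumarate concentrations around twenty to thirty times higher in that segment than above it. Since the unlabeled pools are similar throughout, full-length extracts would give a labeled fraction well below that of the base.

The gradient is established for your conditions, but its cause is less certain. The base has higher lignin-pathway enzyme activity and consumes Phe, so it might capture label from the xylem. Alternatively, the wounded, submerged end might load directly from the solution, while label in the xylem travels on to the leaves and flowers. Measuring successive segments would show the gradient without deciding between these explanations.

That uncertainty does not alter your harvest, because the strongest signal lies in the same place under either account. It does mean you should avoid writing that the base traps Phe from the xylem. Collect the basal segments and present their labeled fractions as those of fed cut ends.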